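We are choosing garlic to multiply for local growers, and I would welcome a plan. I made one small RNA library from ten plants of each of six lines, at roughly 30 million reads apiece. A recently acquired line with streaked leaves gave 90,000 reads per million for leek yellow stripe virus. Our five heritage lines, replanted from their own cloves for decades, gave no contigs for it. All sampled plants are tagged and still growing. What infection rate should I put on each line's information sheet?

What stands out is that your apparently clean lines have been propagated clonally for decades, so any infection could be long established. Infected plants sometimes make so few viral small RNAs that a deep library misses them, even when the whole pool carries virus. Weak silencing in persistent infection is a possible explanation, though unproven. Either way, the streaked line cannot tell you what signal an infected heritage plant would give.

Take separate extracts from all sixty tagged plants and reserve part of each before pooling by line. Assay all six pools by RT-PCR, using primers that match your assembly and both positive and negative controls. Confirm bands by sequencing, and repeat surprising positives from fresh tissue. For every positive line, assay its ten plants singly. The rate for the sheet is the fraction positive, with an exact binomial interval.

If a heritage line amplifies, look at its viral read lengths. A few reads of mixed sizes, or peaking at 24 nucleotides, can accompany real infection.

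Meanwhile, label those five lines "not detected by small RNA sequencing; number infected undetermined."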